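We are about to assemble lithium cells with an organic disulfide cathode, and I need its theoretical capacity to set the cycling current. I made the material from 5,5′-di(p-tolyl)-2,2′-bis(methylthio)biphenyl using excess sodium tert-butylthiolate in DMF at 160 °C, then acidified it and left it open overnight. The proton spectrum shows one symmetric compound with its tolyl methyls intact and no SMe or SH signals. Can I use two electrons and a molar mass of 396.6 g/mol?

A quick calculation could assign capacity to a sulfur–sulfur bond that your powder does not contain. Hot thiolate can strip one sulfur from this type of biaryl, leaving the dibenzothiophene as the main product. That compound is also symmetric and lacks SMe and SH, but it is 32 mass units lighter and has no disulfide couple.

Before building cells, measure the accurate mass with soft ionization. From your precursor at 426.148, expect neutral masses near 398.116 for the dithiol, 396.101 for the disulfide, and 364.129 for the dibenzothiophene. Use elemental sulfur analysis if the lowest could be a fragment. While waiting, inspect the protons ortho to the central biaryl bond. A narrow doublet well above δ 8 in CDCl₃ would suggest the bay position of a closed ring. How widely this closure occurs is not established, so your batch needs its own check.

If the disulfide is confirmed, the capacity is 26,801 × 2 / 396.6, or about 135 mAh/g. If a sulfur is missing, try less heat or time, following the sulfur count as you go.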